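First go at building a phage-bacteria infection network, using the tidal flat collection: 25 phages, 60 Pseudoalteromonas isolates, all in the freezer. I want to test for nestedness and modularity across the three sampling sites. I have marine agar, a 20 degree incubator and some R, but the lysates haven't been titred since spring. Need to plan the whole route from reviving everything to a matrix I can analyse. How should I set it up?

I would refresh the lysates, equalise their titres, screen all 1,500 pairs and confirm positives by dilution or in broth. Allow about seven weeks.

Streak the isolates on marine agar at 20 degrees and grow single colonies in marine broth. Titre each phage on its isolation host, regrowing weak ones from a plaque on that host. Filter at 0.45 microns and adjust to about 10^8 PFU/ml in marine broth.

Pour lawns with 200 microlitres of culture in 4 ml of 0.5% marine top agar, cooled to about 42 degrees because these bacteria can be heat sensitive. Spot 3 microlitres of each phage plus a blank using a grid template. Three independent replicates take 180 plates. Pilot five isolates first, mix sites within batches, and photograph at 24 and 48 hours.

Retest every clearing as a dilution series, scoring 1 for individual plaques in at least two replicates. Record haze separately, failed lawns as missing until repeated, and titres for a weighted analysis.

Zones without plaques may hide replication. Shake those pairs in broth at 0.1 phage per cell for 24 hours, titring before and after on the isolation host. Score 1 for a reproducible rise beyond counting error and cell-free and isolate-only controls. Untested pairs remain undetermined.

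In R, use vegan for NODF and bipartite for modularity, comparing each with at least 1,000 null matrices. Try both fixed-margin and probabilistic nulls, because conclusions can differ. Test whether modules match sites by permuting site labels, and check nestedness within modules too. Finally, rerun without the broth-only links, and with suspected clones collapsed, since duplicates can inflate the structure.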